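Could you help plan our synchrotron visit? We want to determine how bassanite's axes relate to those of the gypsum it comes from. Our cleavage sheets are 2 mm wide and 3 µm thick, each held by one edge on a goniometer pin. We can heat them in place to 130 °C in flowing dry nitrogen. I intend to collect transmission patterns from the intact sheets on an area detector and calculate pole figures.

Your plan suits these specimens. Whole-crystal measurements become misleading when gypsum is around a millimetre thick, because water apparently accumulates inside and recrystallizes the product in random directions. Your sheets are 3 µm thick, so no water has more than 1.5 µm to travel to dry gas. Their width does not lengthen that path. Keep them intact and proceed as follows.

1. Calibrate the detector distance and beam centre with a powder standard. Record a background with the gas running, since such thin sheets scatter weakly.

2. Collect a rotation series from each unheated sheet and determine its orientation matrix. State the cell setting. The calcium sulfate chains lie along [101] in I2/a or I2/c, and along [100] in C2/c.

3. Heat to 130 °C without disturbing the mount. Take occasional short frames, and stop heating once bassanite has replaced gypsum. Dry gas can carry the reaction on to soluble anhydrite, whose pattern is similar, so check the phase carefully.

4. Inspect the sheet with the alignment camera. Curling or slipping would shift the apparent orientation, so replace any sheet that has moved appreciably.

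5. Measure the product through 360°, integrating over successive 5° intervals. Use finer intervals if the reflections are sharp.

6. Subtract the background, correct for the changing illuminated volume, and calculate pole figures for several independent bassanite reflections.

7. Plot the parent axes in the same coordinates. If orientation is inherited, expect concentrated maxima that place bassanite's c-axis along the gypsum chain direction. Allow for symmetry-related domains.

8. Repeat on other sheets, and report the angle between those directions together with its spread.

You can interpret the resulting texture directly. Because you index the same sheet before and after heating, you will have measured the relationship for this thickness and atmosphere.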